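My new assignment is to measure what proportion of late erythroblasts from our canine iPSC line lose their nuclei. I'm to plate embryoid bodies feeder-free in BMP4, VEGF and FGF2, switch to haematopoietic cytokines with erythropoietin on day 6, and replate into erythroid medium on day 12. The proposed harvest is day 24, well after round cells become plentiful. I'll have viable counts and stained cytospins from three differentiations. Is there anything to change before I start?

The long wait makes me pause, because these cultures do have a population that a late harvest misses. CD34+CD45+ cells turn up mainly on days 6–7 and are undetectable by day 9. If someone wanted those, I'd collect on day 7.

But my measurement is enucleation, and for that I need erythroid cells that have had time to mature. The round cells become almost all erythroid, are most plentiful around day 18, and provide late erythroblasts at day 24. The proposed date fits the question, and I have no reason to add an early CD34 and CD45 time course.

I'll work through it in this order.

1. I'll plate the embryoid bodies on day 0 in BMP4, VEGF and FGF2, allowing spare wells because lines differ in blood cell output.
2. On day 6, I'll change to canine SCF, human TPO and human FLT3L at 50 ng/mL each, canine IL-3 and IL-6 at 5 ng/mL each, and canine erythropoietin at 3 U/mL.
3. On day 12, I'll replate into erythroid medium.
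4. I'll keep the cultures going past day 18, since that collection point is for bulk cells and I need the later stage.
5. On day 24, I'll collect the cells, take a viable count and prepare stained cytospins.
6. I'll score intact erythroid cells as nucleated or enucleated, leaving out debris and free nuclei. The enucleation percentage will be 100 times the enucleated count divided by all erythroid cells scored.
7. I'll report each differentiation separately, along with the mean and spread.

Few cells enucleate under this protocol, so I should score several hundred per preparation, and a low percentage alone won't mean that I picked the wrong day. I'm keeping the schedule as written and harvesting on day 24.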